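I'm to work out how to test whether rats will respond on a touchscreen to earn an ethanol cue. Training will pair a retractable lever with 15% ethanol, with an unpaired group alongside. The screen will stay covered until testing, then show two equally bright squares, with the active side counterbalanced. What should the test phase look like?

Visual or side bias is the obvious worry, but matched squares and counterbalancing cover it. I'm more concerned about asking for an unpractised action on a strange device. Early responses in that position may say little about what an animal values, since it may still be investigating or learning. My rats could touch both squares equally, and I'd dismiss an effective cue.

With nose pokes, ethanol cues can fail on the first test and work only in certain later ones, sometimes just in sign-trackers, the rats that engage the lever. Blaming exploration is still conjecture, and brief habituation is no guarantee. Labs disagree, too, with food cues commonly needing only one session, so I must check whether a screen shows any delay.

I'll classify sign-trackers from training, then run four daily tests without ethanol, each lasting 30 minutes from the first active touch. The first three active touches will each earn 2.5 seconds of lever, followed by variable-ratio 2. I'll compare paired and unpaired preferences across all sessions, with a planned contrast between sign-trackers and the other paired rats.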